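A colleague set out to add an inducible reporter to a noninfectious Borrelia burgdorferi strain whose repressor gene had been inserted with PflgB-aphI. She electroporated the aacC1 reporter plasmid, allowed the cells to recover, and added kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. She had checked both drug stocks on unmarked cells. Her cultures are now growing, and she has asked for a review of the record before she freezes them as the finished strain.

These cultures are still only candidates, because the untransformed parent may grow under the same conditions. The PflgB-aphI cassette gives partial protection against gentamicin, raising the minimum inhibitory concentration (MIC) roughly fourfold, to around 80 µg/mL. Unmarked cells stop at around 20, so her stock check could not reveal the problem. She needs at least 80 µg/mL, verified against the repressor strain itself.

To establish the dose, she should test that parent alongside a marker-free strain and a known aacC1 carrier. A twofold series from 10 to 640 µg/mL, in at least duplicate and with drug-free controls, covers the useful range. Each well receives 100 µL of drug at twice its final strength and 100 µL of cells at 20,000 per mL.

After four or more days at 34°C in 5% CO2, she should search at least five dark-field views in each well. Any swimming spirochete counts as growth. Several days later, she should note which wells have shifted from red to orange or yellow. The lowest concentration with neither motility nor color change is the MIC.

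Her working dose must reach the parent's MIC while staying well under the aacC1 carrier's. Twice the parent's value, for example 160 µg/mL, is a sensible though unproven allowance for the larger inoculum and longer incubation of a selection. Kanamycin stays at 200 µg/mL.

She can then passage her existing cultures at the new dose, with the parent beside them. Those that grow while the parent fails should be checked for the reporter construct by PCR before freezing.

If she has to transform again, the dose should be settled first, and a no-DNA control at matching density should run throughout. Evidence for the size of this effect is narrow, so a different background, cassette, or semisolid medium calls for a fresh measurement.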